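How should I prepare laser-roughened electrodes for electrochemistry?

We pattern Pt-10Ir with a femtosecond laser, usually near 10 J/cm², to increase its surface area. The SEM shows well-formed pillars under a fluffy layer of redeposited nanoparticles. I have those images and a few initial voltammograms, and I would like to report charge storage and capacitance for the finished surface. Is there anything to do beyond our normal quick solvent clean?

Best answer: If your normal clean involves sonication, replace it with a CO₂-snow jet. At that fluence, one minute in an ultrasonic ethanol bath can snap off pieces of texture as large as 5–10 µm. Charge storage and capacitance drop, although the remaining pillars look convincing. Snow stabilizes the surface about equally well and generally keeps more performance. It also takes some texture, in pieces up to 2–4 µm.

1. Clamp the part and point the nozzle at the laser spot, about 30° to the stage.

2. Decide when to spray. Spraying each segment after lasing leaves ablation unchanged and is the starting choice at 2–4 J/cm². Near 10 J/cm², also try spraying during lasing, which can perform better. It smooths one side of the pillars and costs about a sixth of the fluence, so measure the energy transmitted through the jet.

3. Image the same locations before and after spraying at about 1,000×, 5,000× and 20,000×. Measure what disappears, and select the gentlest distance and duration that clear the nanoparticles. Simultaneous spraying needs separate comparison parts.

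4. Cycle at least three electrodes per condition, including uncleaned controls, 45 times in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl.

5. Reconstruct heights from 0° and 15° SEM pairs taken before and after cycling. Root-mean-square height and developed area ratio (true area/projected area − 1) should shift much less than in controls. Deep textures near 10 J/cm² reconstruct poorly, so compare their images directly. Gray patches may be dried saline.

6. Rank stable surfaces by charge storage, ∫|I|dt over one cycle divided by geometric area, and by Randles-fit capacitance per area. Impedance at 1 kHz discriminates poorly, and uncleaned parts owe some of their charge to loose particles.

Support for this is limited to short saline tests on one alloy, so verify the benefit at your fluence.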